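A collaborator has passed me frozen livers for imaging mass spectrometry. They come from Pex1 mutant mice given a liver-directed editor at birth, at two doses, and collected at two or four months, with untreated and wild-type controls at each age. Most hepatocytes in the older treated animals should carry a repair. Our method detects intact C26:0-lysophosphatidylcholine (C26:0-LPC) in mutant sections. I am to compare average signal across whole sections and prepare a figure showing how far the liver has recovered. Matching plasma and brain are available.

Before cutting anything, I need to be clear about which pool the instrument sees. It images one intact lipid, whereas a total C26:0 assay hydrolyzes the sample and counts chains from all lipid classes. The total can normalize while this minor species stays unchanged. I therefore expect treated sections to be about as bright as untreated ones, and the images alone could make a recovered liver look uncorrected.

Switching to plasma LPC would not help, since it should stay high too. Synthesis, remodeling, breakdown, biliary clearance and possibly import from uncorrected tissues all affect this pool, and nobody knows which explains its persistence.

My first practical job is to save part of every liver for total fatty acids and bile acid intermediates. Those will carry the efficacy claim.

Then I will record what I expect at four months. Hepatic total C26:0 and liver-made C27 bile acid intermediates should be near normal, though mature bile acids may be uninformative. Food-derived phytanic and pristanic acids should normalize in liver and plasma and may decline in brain. Plasma should lose much of its excess total C26:1 but little total C26:0. Brain very-long-chain fatty acids should not move.

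For every readout that distinguishes the age-matched controls, I will plot (untreated − treated) / (untreated − wild type) with a confidence interval, counting each mouse as one replicate. Laying out both doses and ages will help me tell a slow response from an absent one.

Beside the ion images I will show editing, histology and staining for the peroxisomal membrane protein ABCD3. If these and the responsive lipids recover, bright sections are compatible with successful liver correction. If they are also abnormal, I will suspect too little correction.

The basis for this forecast is only a few months in one mouse model, so I will verify the images by LC-MS/MS of adjacent tissue. The legend will make no claim that the remaining LPC is harmless or permanent.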